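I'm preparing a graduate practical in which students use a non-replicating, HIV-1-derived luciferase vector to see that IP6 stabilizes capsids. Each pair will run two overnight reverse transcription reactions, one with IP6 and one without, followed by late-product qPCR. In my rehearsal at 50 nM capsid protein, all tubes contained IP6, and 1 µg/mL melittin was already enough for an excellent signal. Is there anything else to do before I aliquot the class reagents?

Rehearse the tube without IP6 too, because your students may get two similar signals. With less than about 2.5 µg/mL melittin at that input, cores can finish DNA unsupplemented, perhaps sheltered by envelope remnants. Support for that figure is slim, so let your vector decide.

Prepare pairs containing zero and 40 µM IP6 at 10 µg/mL melittin, and also at 1, 2.5, 5 and 20. Compare late copies within each pair. Aliquot a dose where the fold difference is large and has stopped growing, provided the IP6 tube still gives plentiful DNA.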